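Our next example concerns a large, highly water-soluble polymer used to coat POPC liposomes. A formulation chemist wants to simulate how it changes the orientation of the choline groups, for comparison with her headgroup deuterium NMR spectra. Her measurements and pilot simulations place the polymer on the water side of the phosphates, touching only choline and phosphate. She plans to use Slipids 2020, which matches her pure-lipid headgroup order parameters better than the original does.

When would that choice worry us? It would if the solute reached the esters. There, the update distorts upper sn-1 order and puts both esters at equal depth despite a normal area, so we would start from the original.

But notice where this polymer stays. It touches only headgroups, and nothing she measures uses an ester as a reference. The region she needs is the one the update improves. She should go ahead with Slipids 2020, calculate headgroup order with and without polymer, and compare the change with her spectra.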